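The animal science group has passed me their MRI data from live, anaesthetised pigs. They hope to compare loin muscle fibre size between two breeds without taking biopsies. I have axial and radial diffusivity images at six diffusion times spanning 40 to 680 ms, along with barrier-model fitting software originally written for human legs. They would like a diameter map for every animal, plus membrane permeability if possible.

I need to settle free diffusivity, D0, before anything else. Borrowing the axial value is tempting, but in human legs it appears about 10% too high, which makes fibres seem narrower and more permeable. I can't simply borrow the human correction of 0.9 either, as it has no histological backing and may not transfer to pigs.

I'll pool radial diffusivity over a large loin region per animal and fit D0, membrane time τ and membrane density ζ freely. That supplies a pig ratio of D0 to mean axial diffusivity above 50 ms, which I'll check in both breeds. It also supplies a τ window to replace the human 350–750 ms.

Next I'll fix D0 at my ratio times each animal's axial mean, fit voxels within that window, and calculate diameter as 2√(D0·τ)/ζ. I want the breed ranking to survive ±10% changes in D0 and agree with the free fits. Since arbitrary parameters also yield credible sizes, I'll compare against random draws. I won't offer permeability as a breed trait, because D0 and my window largely dictate it.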